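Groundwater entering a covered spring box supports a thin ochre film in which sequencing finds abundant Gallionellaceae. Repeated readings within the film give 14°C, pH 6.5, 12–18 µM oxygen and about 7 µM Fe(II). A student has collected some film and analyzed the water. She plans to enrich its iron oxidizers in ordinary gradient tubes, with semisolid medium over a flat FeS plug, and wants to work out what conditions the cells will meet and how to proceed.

Begin with transport. Fe(II) diffuses up from the plug while oxygen diffuses down from the headspace. Cells need both, so they grow where the supplies overlap, and the gel holds them there. Reaction keeps both concentrations low in this band, at roughly a few tens of micromolar oxygen or less and several micromolar Fe(II).

A tube suits a population when conditions at that position resemble its habitat. For mats with around 100 µM of each, the band falls short. Liquid medium then brings its own trouble, since cells sink with their oxides onto nearly anoxic FeS, and an FeS-free shelf is needed to catch them.

This film, however, lives at 12–18 µM oxygen, below the roughly 25 µM up to which semisolid tubes remain reasonable. Its iron is similarly low. The ordinary band already fits, so the student should follow her plan.

1. Prepare mineral medium resembling the site water, with ammonium, phosphate, vitamins and trace metals.
2. Mix FeS suspension 1:1 with medium, add 1.3% agarose, autoclave, and set a flat plug in each tube.
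3. Cover it with sterile medium containing 0.15% low-melting agarose, brought to pH 6.5 with bicarbonate and CO2. Leave air above it and allow about a day for gradients to form.
4. Inoculate serial dilutions of film vertically through the gel, keeping some tubes uninoculated.
5. Incubate in the dark at 14°C for two weeks or longer. Look for a sharp band unlike the diffuse rust in the controls, and confirm cells microscopically.
6. Measure oxygen and Fe(II) at band depth to verify the match.
7. Estimate the ratio of Gallionellaceae to total bacterial 16S copies by qPCR, and carry the best band through repeated dilution series.
8. Check purity, since agarose may support heterotrophs, and compare the isolates with the original film.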